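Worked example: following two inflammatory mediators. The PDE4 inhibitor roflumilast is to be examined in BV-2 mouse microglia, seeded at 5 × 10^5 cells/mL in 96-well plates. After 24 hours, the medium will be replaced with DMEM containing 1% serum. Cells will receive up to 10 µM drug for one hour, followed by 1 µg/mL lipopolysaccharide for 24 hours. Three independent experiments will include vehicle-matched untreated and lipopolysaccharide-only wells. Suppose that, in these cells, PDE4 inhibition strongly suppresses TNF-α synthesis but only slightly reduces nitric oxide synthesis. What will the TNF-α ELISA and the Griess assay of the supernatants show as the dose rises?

Each assay measures what has accumulated in the medium over 24 hours. The ELISA detects secreted TNF-α, while the Griess assay detects nitrite, a stable product of the nitric oxide made by inducible nitric oxide synthase. Untreated wells should be low in both, and lipopolysaccharide should raise both substantially. Roflumilast slows the breakdown of cAMP, and because it is added an hour beforehand, it is already acting when TNF-α synthesis begins.

Whenever a drug lowers a secreted product, we should ask whether it has simply left fewer working cells. To account for a large fall in TNF-α, it would have to kill or disable most of them. Roflumilast inhibits PDE4 at nanomolar concentrations, so its effect should be well developed far below the top dose, and even 10 µM is generally tolerated by cultured cells for a day. Solvent and low serum are shared with the controls.

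The two readouts also check each other. Much of the TNF-α is released in the first several hours, whereas nitrite builds up later and requires cells that remain metabolically active. Progressive damage would therefore reduce nitrite at least as much as TNF-α. Cells that go on making nearly normal amounts of nitric oxide cannot have been largely killed, so toxicity is not a reasonable explanation for the strong TNF-α suppression.

As the dose rises, the ELISA will show a marked, concentration-dependent fall in TNF-α relative to lipopolysaccharide alone, levelling off as PDE4 becomes fully inhibited and probably remaining above the untreated baseline. The Griess assay will show only a shallow decline, which may be hard to distinguish from scatter at low doses. At 10 µM, TNF-α will be strongly reduced while nitrite stays close to the lipopolysaccharide-only level.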